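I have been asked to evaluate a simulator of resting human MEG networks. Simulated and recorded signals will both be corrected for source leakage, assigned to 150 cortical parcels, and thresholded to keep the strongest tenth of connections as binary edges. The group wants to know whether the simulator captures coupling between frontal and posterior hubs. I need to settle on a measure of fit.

Leakage is the standard objection in MEG, but both sets of signals get the same correction, so I will leave that aside. My difficulty is that I want one number for the entire graph, while the group cares about a few far-reaching links. A single number weights errors by how much they disturb its ingredients, and this need not match how much they matter. Serious errors can come cheap.

I would ordinarily reach for max(KS), the largest distributional gap across degree, clustering, betweenness and edge length. But in human tractography, exchanging short edges for others of similar length raises it more than exchanging long edges, while the long exchanges do more to relocate hubs. The difference comes through clustering, probably because short edges close many triangles. Thresholded MEG graphs are clustered too, though their triangles may be arranged differently, so I can't assume the same result. If it holds, I could approve a simulator whose front-to-back coupling joins the wrong parcels.

I will therefore treat a low score as evidence mainly about short-range structure until I have checked, and measure the distant links directly. First I will rewire the recorded graph with length-matched replacements, each edge once, going shortest-first, longest-first and in random order. Averaging about 30 runs, I will track each KS component beside the nodal degree correlation. For the simulator, I will report degree rank correlation, plus recovered and false edge fractions by length, with 30 and 90 mm as provisional boundaries. The standard to reach will come from pairs of our own participants at the same parcellation and density.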